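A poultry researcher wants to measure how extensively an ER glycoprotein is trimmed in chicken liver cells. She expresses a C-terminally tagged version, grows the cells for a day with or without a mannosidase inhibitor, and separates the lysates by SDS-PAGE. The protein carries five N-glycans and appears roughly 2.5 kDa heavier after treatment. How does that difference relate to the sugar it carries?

A band's position reflects polypeptide and glycans together. Write its apparent mass as M ≈ P + G, where G represents N-glycans and P everything else. Treatment therefore produces a gap:

D₁ ≈ ΔP + ΔG.

Reading D₁ as sugar assumes ΔP is zero, which its size cannot establish. At 162 Da per mannose, one to four extra residues on five glycans give 0.8–3.2 kDa. An uncut signal sequence gives roughly 2–4 kDa. Her shift fits both.

Nor is ΔP always zero. Following extended, high-dose kifunensine exposure, overexpressed EDEM1 can remain slower after deglycosylation, possibly because its sluggish signal cleavage is delayed. Neither that mechanism nor its generality is established.

She thus needs a second equation. Complete PNGase F digestion of both denatured lysates eliminates G, leaving:

D₂ ≈ ΔP, and hence ΔG ≈ D₁ − D₂.

She should measure both gaps on a single gel, with the digested pair side by side. If D₂ is zero, N-glycans account for the shift. Otherwise, only the difference belongs to them, and the remainder needs identifying.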